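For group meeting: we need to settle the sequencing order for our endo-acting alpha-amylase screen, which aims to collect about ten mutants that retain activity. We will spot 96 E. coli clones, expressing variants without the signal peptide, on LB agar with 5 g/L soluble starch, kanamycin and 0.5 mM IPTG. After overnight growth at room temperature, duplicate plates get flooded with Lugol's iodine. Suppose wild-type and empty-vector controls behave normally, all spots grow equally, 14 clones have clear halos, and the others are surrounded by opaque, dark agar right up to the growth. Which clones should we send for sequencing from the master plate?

Iodine stains long starch helices dark, and an endo-acting amylase quickly cuts them too short to hold the colour, so clearing is the signal we want. The awkward feature is that our constructs lack the signal peptide. The enzyme has to reach the agar through leakage or lysis of some cells in each spot, and we need to know that this happens sufficiently overnight at room temperature. Our wild-type control answers that, since it gives its normal halo under those conditions.

Could the 14 simply be leakier than the rest? Release may well vary with expression or toxicity, but equal growth argues against large differences, and spilling an inactive protein would not digest starch. Host enzymes would escape too, including the amylases E. coli makes itself, yet the empty-vector spot shows no meaningful background. Variation in release and folding does mean that halo width is a poor ranking of catalytic activity, so we have no reason to favour the largest ones.

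The dark clones could include some active enzymes that are poorly expressed or stay trapped inside cells. That would matter if we were cataloguing mutations that abolish function. We only want about ten that retain it, however, and already have more candidates than that. Lysing and retesting the other 82 would add work without serving this aim.

What the plate cannot tell us is whether a positive clone is really a distinct mutant. Depending on how the library was made, some could be unchanged parent or duplicates, and selecting for activity enriches for the parent. Sequencing resolves this directly, and it makes the four spare candidates worth including in the first order.

We should send all 14 halo-forming clones, picked from their matching positions on the unstained master plate, for sequencing across the whole coding region. We can be very confident that they make active amylase, although the number of unique mutants will only be known when the reads return.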